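When is it safe to call a sample negative? For Toxoplasma under the drug atovaquone, a week can be too soon. Parasites with impaired mitochondrial DNA repair survive, but need about twelve days to eat visible holes in a layer of host cells.

For enzymes that rupture bacteria, an hour can be too soon. Some altered versions seem idle that long, possibly while wall damage accumulates, and then clear the suspension rapidly. Both assays mistake delay for failure because their length was chosen for brisker material.

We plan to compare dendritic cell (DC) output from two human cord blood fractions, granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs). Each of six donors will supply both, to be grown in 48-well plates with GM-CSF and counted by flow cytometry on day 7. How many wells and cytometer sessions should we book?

The bookings assume that both fractions finish together. Whenever one runs behind, a shared early endpoint understates it, and replication only makes the error more precise. The GMPs may be our lagging parasite or enzyme, so six donors could agree on an inability that isn't real.

In mouse marrow with GM-CSF, MDP-derived DCs peak by about day 7, while GMP-derived DCs peak after the second week and are mainly CD32b-positive. Those GMPs need three weeks, rather than a couple of extra days. Neither the timing nor the marker can be assumed for human cells, so pilot before booking.

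1. Seed triplicate wells of each fraction for four harvests, making 24 wells per pilot donor.
2. Refresh half the medium every three to four days.
3. Count absolute DC numbers on days 7, 14, 17 and 21. A similar lag should appear as a late rise in GMP wells.
4. Extend the pilot if numbers are still rising, then book the main sessions to cover each fraction's peak.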